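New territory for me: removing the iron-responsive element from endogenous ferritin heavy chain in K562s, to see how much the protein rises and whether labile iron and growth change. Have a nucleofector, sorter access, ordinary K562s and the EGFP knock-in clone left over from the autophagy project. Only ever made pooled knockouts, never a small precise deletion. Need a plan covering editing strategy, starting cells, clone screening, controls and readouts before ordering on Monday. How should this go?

I'd use Cas9 RNP with a single-stranded donor in ordinary K562s. If your EGFP clone tags ferritin, the tag could alter cage assembly and iron storage, which you're trying to measure. Even if that clone has normal growth and ferritin levels, a slightly weakened fusion could rise after the edit with little effect on labile iron or growth.

1. Order two or three guides cutting within the FTH1 IRE, checking for pseudogene matches. Design donors with 40 to 50 base arms that remove the apical loop and upper stem and destroy the guide target, sparing the transcription start.
2. Nucleofect 200,000 cells with about 50 pmol Cas9, 100 pmol guide and 100 pmol donor (SF solution, FF-120 on a Lonza 4D).
3. Sequence pools on day three, then sort single cells from the best into three 96-well plates.
4. Screen after two to three weeks with locus-specific PCR and amplicon sequencing. K562s are near triploid, so confirm copy number to catch hidden large deletions. Keep three fully edited and three mock-edited clones.
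5. Blot for FTH1, FTL and transferrin receptor, and measure FTH1 mRNA. Include overnight treatments with 100 µM deferoxamine or 100 µg/mL ferric ammonium citrate. Expect the clearest difference at basal or low iron.
6. Measure labile iron by calcein-AM with and without a permeant chelator (EGFP would interfere), and count growth over five days.

If precise editing is poor, loop-disrupting indels should also work. Freeze clones early, since they may adapt.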